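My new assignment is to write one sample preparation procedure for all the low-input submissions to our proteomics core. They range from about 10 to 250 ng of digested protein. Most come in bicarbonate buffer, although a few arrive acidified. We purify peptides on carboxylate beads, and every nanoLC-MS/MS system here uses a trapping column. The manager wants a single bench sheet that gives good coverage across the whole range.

The smallest submissions have to decide this. Beads alone lose peptides, so I want a carrier, but validating SDS at the top of our range would mislead me. Up there, 5% is removable. At the bottom, a fifth of that concentration would sacrifice some three quarters of the identifications.

Mixed polyethylene glycol (PEG) at 0.01–0.1% suits both ends and can turn the loss into a net gain. The sheet will start with 14.25 µL sample and 0.75 µL of 2% aqueous PEG (sizes 200, 400, 600, 3000, 4000 and 8000 in equal shares). Staff will then add 6 µL beads at 50 µg/µL and 399 µL acetonitrile, allowing five minutes to bind and two to separate. Two acetonitrile washes of 500 µL precede two elutions in 54 µL of 2% acetonitrile. Centrifugation, concentration and acidification finish the job, with PEG 20,000 at 0.001% for injection.

I cannot assume that acidic submissions behave alike, so they get their own pilot against unprocessed digest. Long-term effects on instruments are also uncertain, so I will log PEG background.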